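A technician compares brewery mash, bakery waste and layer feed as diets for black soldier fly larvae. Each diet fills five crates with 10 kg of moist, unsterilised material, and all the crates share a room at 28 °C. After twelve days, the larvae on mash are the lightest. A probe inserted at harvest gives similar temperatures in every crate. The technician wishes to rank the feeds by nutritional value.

The crates were probed only at harvest. Bulk moist feeds heat themselves on different schedules, so diets can differ by over 20 °C partway through rearing and still finish alike. The mash may have been less nourishing, too hot, or both. Repeat the comparison, recording every crate's core temperature and sample larval weight at least daily from setup. Plot them together, looking for slower growth during or after heating. If temperature histories differ, report the combined effect of each feed and the conditions it generated, and withhold the nutritional ranking.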